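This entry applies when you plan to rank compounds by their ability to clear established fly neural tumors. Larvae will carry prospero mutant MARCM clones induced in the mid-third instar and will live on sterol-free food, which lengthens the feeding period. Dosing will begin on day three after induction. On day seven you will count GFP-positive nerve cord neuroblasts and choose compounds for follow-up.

1. Co-stain for Miranda and read it independently of GFP. Even without a drug, many neuroblasts in these clones lose GFP by day seven while keeping Miranda, so vanishing fluorescence does not demonstrate clearance.
2. Sample before dosing and at the endpoint, including vehicle controls. Clearance means a fall from the starting number.
3. Keep uninduced siblings on matching food. They reveal the normal Miranda-positive neuroblasts that could inflate your totals. If they show clusters, identify clones with an additional, independent marker.
4. Compare the markers before ranking anything. Equal counts let you rank by GFP. If induction-dependent clusters gain GFP-negative cells, rank by Miranda.
5. For that count, try sparse induction first, as it keeps clones apart. Score unbroken groups of excess Miranda-positive cells, skipping the normal positions.
6. Record the GFP-positive share of cluster neuroblasts for every treatment and time, to expose differences in labelling.
7. Advance compounds that reduce Miranda-positive cluster cells below both the starting and vehicle values, and test those for cell death and differentiation.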